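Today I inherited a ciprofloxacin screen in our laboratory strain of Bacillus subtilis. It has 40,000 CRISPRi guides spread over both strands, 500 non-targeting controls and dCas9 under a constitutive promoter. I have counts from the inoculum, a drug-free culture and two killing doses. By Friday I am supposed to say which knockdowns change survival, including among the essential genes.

The usual filter for strong, coding-strand guides would cost me the ribosome, since those guides drop out before dosing. Template-strand guides should persist as partial knockdowns, and ribosomal genes are dosage-sensitive enough to respond. I will score them separately wherever an essential gene's strong guides are gone, comparing log2(drug/drug-free) frequencies with non-targeting controls only. Then I will plot them by function. I expect translation to shift upward, perhaps more at the higher dose, though that prediction comes from another species. Colony counts must distinguish protection from mere slow growth.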